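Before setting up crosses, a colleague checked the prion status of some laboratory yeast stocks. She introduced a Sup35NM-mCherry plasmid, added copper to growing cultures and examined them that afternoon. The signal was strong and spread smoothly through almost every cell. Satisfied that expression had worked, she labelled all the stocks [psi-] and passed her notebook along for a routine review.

Reading smooth fluorescence as [psi-] is customary, but it fails with Sup35NM-mCherry, which usually looks smooth in [PSI+] strains too. Proteolysis probably depletes the intact fusion and leaves soluble pieces that still glow, so a strong signal offers no reassurance. Her labels should say undetermined.

The essential repair is to repeat the work with Sup35NM-GFP, or Sup35NM-TagRFP-T for red imaging, beside known [PSI+] and [psi-][pin-] strains carrying the same construct. She should induce everything identically, for example with 50 µM copper sulfate, for the shortest time that produces clear foci in the positive control. Without those foci, no negative can be interpreted.

For each culture, she should divide the number of cells with foci by the number scored and compare that fraction with both controls. Rings and rods need their own column, as they point to new aggregation in [psi-][PIN+] cells.

She should then confirm status by looking for SDS-resistant Sup35 with semi-denaturing agarose electrophoresis. If the stocks have a suitable nonsense marker, she can instead test whether suppression disappears after three passages on 4 mM guanidine hydrochloride.

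The cleavage explanation is unproven, but she can examine her own reporter. She should lyse both controls, expressing each fusion, with glass beads under non-denaturing conditions and add SDS buffer at room temperature, because boiling destroys fluorescence. After SDS-PAGE, she should scan the entire gel for fluorescence, including the wells, where aggregates remain. Fainter wells and stronger fragment bands in the mCherry positive than in the GFP positive would suggest that cleavage hides aggregates.

Shortcuts will not rescue the original images. A Western blot cannot tell whether fragments fluoresce, and the fusion can induce [PSI+] while still failing to display existing aggregates. Deleting PEP4 or PRB1, or adding MG132, does not restore foci, so her effort should go into changing the tag.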